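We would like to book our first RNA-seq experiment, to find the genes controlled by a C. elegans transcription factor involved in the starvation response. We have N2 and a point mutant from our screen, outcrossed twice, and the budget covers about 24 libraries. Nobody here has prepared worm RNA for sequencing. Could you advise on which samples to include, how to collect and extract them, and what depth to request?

I'd sequence N2, your mutant and an independent null allele, each fed and starved, with four replicates grown on separate days. Two outcrosses leave many background mutations, so changes shared by both alleles are the safest. Try the CGC or NBRP for a deletion. Failing that, use a CRISPR-corrected or rescued line, or outcross four more times and run two strains with six replicates, reporting the results as effects of that allele.

1. Bleach adults from plates kept fed for three generations, and grow about 3,000 larvae per sample at 20°C to early L4, unless your phenotype dictates another stage. Match by morphology, since developmental delays mimic expression changes.
2. Wash three times in M9, then split between seeded and unseeded plates for six hours.
3. Wash quickly, add 1 mL TRIzol per pellet and freeze at −80°C.
4. Freeze and thaw three to five times with vortexing to break the cuticle, extract with chloroform, and clean up on a column with DNase. Balance strains and conditions across extraction batches.
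5. Submit about 500 ng with a RIN of at least 8. Request stranded poly(A) libraries in one batch, at 20 million read pairs each.

Before booking, practice on spare N2 and confirm by qPCR that a fasting gene such as acs-2 rises. In DESeq2, test the interaction between genotype and starvation to find responses that require your factor, directly or indirectly. Infer its normal role from the null, because even a recessive missense allele can leave a factor stuck repressing. If targets are lower in your mutant than in the null, see whether RNAi against the factor in the mutant raises them.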